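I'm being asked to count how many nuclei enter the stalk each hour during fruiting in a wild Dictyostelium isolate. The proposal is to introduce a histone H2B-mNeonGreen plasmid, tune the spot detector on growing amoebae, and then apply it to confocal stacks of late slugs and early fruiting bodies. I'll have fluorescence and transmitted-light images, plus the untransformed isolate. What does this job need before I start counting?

These counts arise when a nucleus holds enough fluorescent histone to cross a detection threshold. A nucleus that dims simply drops out, so a detector tuned on amoebae could report lost label as reduced cell flow.

In Dictyostelium, plasmid fusions ending in mNeonGreen can lose most of their signal by the slug stage. Findings are mixed across labs and don't settle what this isolate will do, so I need to look.

I'll image growing cells, about ten whole slugs and some early fruiting bodies with one set of acquisition settings, then subtract untransformed background. I want nuclear signal throughout each structure. A handful of crisp nuclei won't pass.

If the label holds up, I'll keep it. Otherwise, my first try will be H2B-Achilles in the same vector, alongside mNeonGreen-H2B if the histone tolerates that order. If they all fade, I'll go through the promoter, plasmid, histone partner and optics. I'll tune the detector and start counting once I have a version that stays bright and nuclear.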